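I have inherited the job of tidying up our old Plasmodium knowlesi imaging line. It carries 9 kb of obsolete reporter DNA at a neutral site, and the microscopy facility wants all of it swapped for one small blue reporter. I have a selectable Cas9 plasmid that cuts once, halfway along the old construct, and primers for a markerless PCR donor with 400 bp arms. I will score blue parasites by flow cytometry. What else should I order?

My arms will sit 4.5 kb from the break, which tempts me to order another guide. But this parasite lacks canonical end joining, so cut cells mostly repair from the donor or die, and even infrequent repair can account for many survivors. Primers for arms of 800 bp or more are the better purchase. They should make about half the recovered parasites blue, whereas 400 bp might give a quarter as many. Those estimates are thinly supported, so I will check the blue fraction after recovery before settling on ten clones.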